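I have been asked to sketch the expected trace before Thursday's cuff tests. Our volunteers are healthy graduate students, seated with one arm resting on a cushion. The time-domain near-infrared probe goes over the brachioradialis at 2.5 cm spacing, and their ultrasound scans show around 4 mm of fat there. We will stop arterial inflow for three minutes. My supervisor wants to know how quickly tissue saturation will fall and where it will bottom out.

My instinct is to calculate from muscle oxygen consumption, then steepen the answer because time-domain sees deeper. But I am predicting an instrument's reading, which depends on its sampled volume and algorithm. That instinct would put me near 11 points per minute, a rate plausible for a clinical continuous-wave oximeter. For equipment like ours, I should start at about 4. From a baseline near 70%, I get 70 − 4 × 3 = 58%, provided the decline stays linear. The evidence is narrow, so I will check Thursday's first-minute slopes before reusing this estimate.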